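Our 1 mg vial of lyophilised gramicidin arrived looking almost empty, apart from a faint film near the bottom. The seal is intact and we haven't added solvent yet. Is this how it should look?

Yes, that's normal. One milligram is very little material, and it often dries as a faint film. To get it all into solution:

1. Let the sealed vial reach room temperature, then spin it briefly or tap it down, in case flakes are on the cap.
2. Add solvent directly to the vial, without trying to scrape or weigh the film. Use 1 mL of ethanol or methanol for a nominal 1 mg/mL stock, or DMSO if that suits your assay better. Ordinary gramicidin (D or A) is practically insoluble in water.
3. Cap it, vortex and roll the solvent over the walls. Leave it for about ten minutes, and sonicate briefly if any film remains.
4. Store it at −20 °C in tightly capped aliquots, protected from light. Glass vials with PTFE-lined caps limit evaporation and sticking.

Make aqueous dilutions just before use, adding the stock to the buffer or medium while mixing. Keep the final solvent at 1% or less, or nearer 0.1% for mammalian cells, and run a matching solvent control.

If you need an exact concentration, measure the absorbance at 280 nm of a tenfold dilution in methanol, using a quartz cuvette. A 1 mg/mL stock should give roughly 1.1 over a 1 cm path. This won't work for gramicidin S, which lacks tryptophan.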